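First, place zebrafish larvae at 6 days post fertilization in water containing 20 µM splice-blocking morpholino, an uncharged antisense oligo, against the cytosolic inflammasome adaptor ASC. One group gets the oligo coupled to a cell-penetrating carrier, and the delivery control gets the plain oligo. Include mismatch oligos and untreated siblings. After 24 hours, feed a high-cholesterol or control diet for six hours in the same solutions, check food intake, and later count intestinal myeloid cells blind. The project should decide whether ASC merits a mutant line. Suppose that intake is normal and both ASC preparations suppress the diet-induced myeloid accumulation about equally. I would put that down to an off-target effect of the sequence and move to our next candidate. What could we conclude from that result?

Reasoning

Your off-target reading depends on the plain oligo staying outside cells while the coupled one gets in. That is a fair assumption for most tissues of a bathed larva, because morpholinos cross skin and cell membranes poorly. But at six days the mouth is open, the gut is working and the larvae swallow water. The intestinal lining will therefore meet both preparations directly for thirty hours.

Larval enterocytes, especially in the mid-intestine, take up large molecules avidly by endocytosis. Morpholinos resist enzymatic breakdown, so at 20 µM even modest escape from endosomes could deliver enough to alter splicing. These cells also encounter the dietary cholesterol first, and ASC within them could help generate the signal that recruits myeloid cells. Your delivery control may thus be a second knockdown in exactly the tissue that matters. Equal suppression would be unsurprising if both preparations lowered ASC sufficiently.

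An off-target effect does not explain the match any better. To bind the wrong RNA, the plain oligo would still have to enter cells, where it could also reach the ASC transcript. An action outside cells, perhaps on gut bacteria, remains possible, but general effects of morpholino chemistry should appear with the mismatch oligos too. Carrier toxicity cannot explain suppression without carrier, and normal intake rules out simply eating less cholesterol.

I would conclude that the result is compatible with a real requirement for ASC in the gut lining, and I would keep the candidate. I am confident that it would not establish an off-target effect, though only moderately sure that it would reflect true knockdown. Check ASC splicing by RT-PCR in dissected intestines from each group, since whole larvae could dilute a local change, and repeat the experiment with a second, nonoverlapping ASC oligo. If both preparations disrupt splicing, the second oligo reproduces the suppression and the mismatches do nothing, ASC merits its mutant line.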